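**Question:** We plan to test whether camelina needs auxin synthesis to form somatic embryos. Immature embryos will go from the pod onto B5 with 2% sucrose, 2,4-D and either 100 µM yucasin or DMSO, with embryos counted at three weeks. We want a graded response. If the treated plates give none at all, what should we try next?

**Best answer:** Your count depends on the treated tissue staying alive for weeks. Any exposure that kills it will pass for perfect inhibition. Streptozotocin, for example, selectively kills insulin-producing cells in cultured mouse pancreatic islets, yet a modestly higher dose kills their neighbours too, for unknown reasons.

Dead explants would likewise exaggerate your auxin requirement. Freshly dissected Arabidopsis embryos can all die on yucasin, whereas one day without it lets them survive. That is one laboratory's unexplained observation, so for camelina it is only a suspicion.

Run a pilot comparing immediate exposure with exposure after one inhibitor-free day, handling DMSO controls identically. Score growth and bleaching separately from embryos. If the delay helps, keep it and then titrate. Don't interpret a zero until you have confirmed survival.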